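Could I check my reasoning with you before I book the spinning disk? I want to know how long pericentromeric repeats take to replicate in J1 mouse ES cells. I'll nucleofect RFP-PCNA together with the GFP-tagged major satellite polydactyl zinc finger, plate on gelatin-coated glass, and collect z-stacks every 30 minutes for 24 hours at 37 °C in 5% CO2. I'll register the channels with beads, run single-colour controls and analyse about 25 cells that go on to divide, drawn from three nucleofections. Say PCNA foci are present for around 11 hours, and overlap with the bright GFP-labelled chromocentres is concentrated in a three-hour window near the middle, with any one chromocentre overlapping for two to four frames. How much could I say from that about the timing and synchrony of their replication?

The interpretation first depends on GFP marking the right DNA. Major satellite comprises a few percent of the mouse genome, giving roughly a million repeats concentrated in chromocentres. Scattered off-target sites or excess unbound zinc finger would add background, but would need a comparable local concentration to imitate those bright bodies. Misassignment is therefore unlikely, and correspondence with DAPI-dense chromocentres is easily confirmed.

Sampling is the tighter limit. Three hours spans about six intervals and eleven hours about twenty-two, so the window is well placed within S phase. Two to four positive frames imply roughly one to two hours per chromocentre, with outer bounds of about half an hour and two and a half hours. Even the upper bound falls short of the typical overall window, although onsets less than 30 minutes apart cannot be reliably ordered. A 24-hour recording can contain an entire S phase, provided the cells used for that measurement show both its beginning and end.

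The results would support saying that, in these dividing J1 cells, the bulk of pericentromeric major satellite replicates in mid S phase over about three hours, roughly a quarter of an eleven-hour S phase. Individual chromocentres take about one to two hours, so they replicate in a shared window with overlapping but staggered timing. Finer synchrony, the timing of individual repeats within a chromocentre and minor synthesis outside the window remain unresolved. The plan suits the question, and the booking can go ahead.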